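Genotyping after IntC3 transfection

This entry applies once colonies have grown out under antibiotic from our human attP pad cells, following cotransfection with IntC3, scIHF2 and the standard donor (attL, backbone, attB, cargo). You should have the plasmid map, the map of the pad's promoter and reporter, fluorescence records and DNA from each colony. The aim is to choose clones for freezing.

1. Open the donor map at attL and insert all of it: promoter, attP, backbone, attB, cargo, attL, reporter. IntC3 prefers this route, so primers designed only for the textbook attB reaction can miss your clones.
2. Check what drives the marker. The backbone now separates anything behind attB from the pad promoter, so consider an independent promoter. Resistance and fluorescence cannot establish the route.
3. Run promoter/backbone and cargo-end/reporter PCRs, because these span the likeliest junctions.
4. Alongside them, test for attB entry and backbone-free insertion. Evidence for the preference is thin, and it may not carry over to another site, enzyme variant or cofactor condition.
5. Subclone positives, since colonies can be mixed. Sequence both junctions and confirm internal order by PCR.
6. Run a Southern with a fragment reaching the genomic flank, because junction PCR does not count copies.
7. Redesign if necessary. Omitting attL directs insertion through attB. Removing the backbone takes a separate, verified Cre or Flp step, because it usually stays.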